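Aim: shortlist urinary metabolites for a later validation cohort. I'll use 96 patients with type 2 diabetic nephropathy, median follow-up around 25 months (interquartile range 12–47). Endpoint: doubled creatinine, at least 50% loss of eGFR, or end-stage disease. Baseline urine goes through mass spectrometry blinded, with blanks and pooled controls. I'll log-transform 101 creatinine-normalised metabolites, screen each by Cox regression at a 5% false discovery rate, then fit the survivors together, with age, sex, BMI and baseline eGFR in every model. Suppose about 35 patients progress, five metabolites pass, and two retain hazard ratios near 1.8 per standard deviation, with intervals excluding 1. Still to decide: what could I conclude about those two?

I first ask whether one hazard ratio can describe follow-up ranging from under a year to about four years or more. A metabolite might predict early progression and then fade, as might baseline eGFR. The Cox estimate would then be a kind of average over the observed events. To spoil a shortlist, the effect would need to reverse sharply, or the eGFR adjustment would need to be badly wrong. Gradual weakening is more plausible over this period, and would still leave a useful candidate. I would glance at the Schoenfeld residuals, but I don't expect them to change the choice.

Selection matters more for the size of the effect. With 35 events, the standard error of a log hazard ratio per standard deviation is roughly 0.2, so 1.8 lies about three standard errors from no effect, near what a screen of 101 metabolites demands. Those that pass will tend to have had lucky estimates. The joint model also fits nine coefficients with about four events each, and its intervals ignore the earlier selection. The true ratios could easily be nearer 1.4 or 1.5, and which two of five correlated metabolites survive could change in another sample.

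I also notice that albuminuria is absent from the models. It strongly predicts progression and could account for part of either association. That limits any claim of added clinical value, but does not disqualify a candidate.

I could therefore conclude that these two metabolites are associated with faster progression in this cohort, after adjustment for age, sex, BMI, eGFR and the other selected metabolites, and that they merit validation. I could not yet call them causal or clinically useful. I would prespecify both, keep the other three as secondary candidates, include albuminuria, and size the validation cohort for a hazard ratio around 1.4.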